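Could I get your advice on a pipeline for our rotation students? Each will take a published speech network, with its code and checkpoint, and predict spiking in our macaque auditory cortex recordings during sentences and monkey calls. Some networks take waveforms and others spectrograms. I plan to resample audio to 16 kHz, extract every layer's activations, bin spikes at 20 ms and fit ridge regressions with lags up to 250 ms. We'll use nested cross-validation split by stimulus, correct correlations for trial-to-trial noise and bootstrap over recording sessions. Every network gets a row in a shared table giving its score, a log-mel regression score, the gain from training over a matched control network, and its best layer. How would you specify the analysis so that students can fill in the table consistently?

Most of these columns follow directly from your pipeline. Splitting by stimulus limits leakage, and nested validation can choose both layer and ridge penalty without inflating scores. Resampling removes call energy above 8 kHz, which may lower absolute performance, but the comparison remains fair if the log-mel baseline receives the same audio.

Timing needs more thought. Lagged regression assumes features resembling spectrogram frames, each describing a known moment. Network layers have different strides, and bidirectional ones can incorporate sound the monkey has not yet heard. Rankings could then reflect alignment or access to the future.

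The matched control leaves students the most room to diverge. Randomising weights removes only learning if everything randomised was learned and the remaining network still passes a usable signal. Published speech models need not satisfy either condition. A spectrogram network keeps its frequency analysis outside the weights, whereas a waveform network may learn it or store designed filters among its parameters. Blanket shuffling could destroy those filters and inflate the apparent benefit of training. Conversely, calling the authors' constructor may silently load a pretrained encoder. Untrained batch normalisation can also leave activations badly scaled. Even with correct controls, waveform models may gain more simply because they must learn what spectrogram models are given, so that column describes training within an architecture.

I would keep the pipeline and add two specifications. First, define the control as the same architecture at the authors' initialisation, averaged over several seeds, with fixed preprocessing preserved, no learned weights loaded, and any running normalisation statistics estimated on training audio. It should get its own nested layer selection, with gain reported as the difference in held-out corrected correlation. Second, supply one extraction wrapper that feeds every model a fixed window of past audio and takes each layer's final frame every 20 ms. I am confident that unspecified controls risk inconsistent gains, though less sure how much timing would alter your rankings.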